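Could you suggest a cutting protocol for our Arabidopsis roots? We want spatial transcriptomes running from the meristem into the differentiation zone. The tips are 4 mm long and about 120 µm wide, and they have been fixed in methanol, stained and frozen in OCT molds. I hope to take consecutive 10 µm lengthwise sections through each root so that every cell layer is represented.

Transfer each root onto OCT that your cryostat has already planed. Roots need not freeze parallel to the mold floor, and squaring the block face leaves any internal slope intact. Full-length yield is roughly (diameter − length × tan tilt)/thickness, so one degree reduces your twelve sections to five.

Freeze blank OCT on a chuck and cut a flat area longer than the root. Lock the head and mark the chuck's orientation, then preserve both. Dig out the root while keeping it cold, and clear away the old OCT, especially underneath. Rest its whole length on the flat area, letting any curve soften just enough to drop. Cover it with a little chilled OCT and freeze promptly so the base stays solid. Retract the head, remount at the mark, let the temperature settle, and collect from the first glimpse of tissue. Tip and cut end should emerge within a few sections of each other.

I cannot promise that root RNA tolerates this, so first compare RNA integrity in transferred and untouched spares.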